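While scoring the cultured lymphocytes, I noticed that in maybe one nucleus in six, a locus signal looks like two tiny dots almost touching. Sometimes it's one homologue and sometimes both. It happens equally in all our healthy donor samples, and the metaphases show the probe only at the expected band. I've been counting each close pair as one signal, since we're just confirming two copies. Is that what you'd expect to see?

Yes, that's normal, and you're counting them correctly. The pairs are sister chromatids in cells that have already replicated the locus, and one in six is reasonable for a dividing culture. The homologues don't always replicate or separate at the same moment, and one pair may be viewed end on, so you can see one doublet or two.

Carry on with the usual rule that two similar dots count as one signal when the gap is smaller than about one signal width, or whatever cutoff your lab has validated. Putting that on the scoring sheet helps a second scorer match your counts.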